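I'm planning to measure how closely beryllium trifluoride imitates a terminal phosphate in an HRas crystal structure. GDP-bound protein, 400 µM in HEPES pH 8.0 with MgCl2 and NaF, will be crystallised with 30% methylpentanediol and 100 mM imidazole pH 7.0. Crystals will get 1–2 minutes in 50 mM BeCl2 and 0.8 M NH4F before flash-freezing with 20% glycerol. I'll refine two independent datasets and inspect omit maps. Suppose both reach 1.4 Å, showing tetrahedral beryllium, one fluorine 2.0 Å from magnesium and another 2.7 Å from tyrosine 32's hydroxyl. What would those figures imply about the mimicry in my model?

In GTP-bound Ras, one γ-phosphate oxygen coordinates magnesium at about 2.0–2.1 Å, and another can accept a hydrogen bond from Tyr32 at roughly 2.6–2.8 Å when switch I closes. Your distances match both. At 1.4 Å, well-ordered atoms are located to roughly 0.1 Å or better, enough to assign those contacts. Beryllium scatters weakly, so its geometry rests mainly on omit density for the three fluorines and the bridging β-phosphate oxygen.

Packing or freezing could favour one position of Tyr32, which would matter if you were estimating how often that contact forms in solution. Your question concerns geometry in the crystal, though, and favouring a loop position would not by itself create a tetrahedral ligand correctly coordinated to magnesium.

Those figures, reproduced in both datasets, would mean that BeF₃⁻ closely mimics the ground-state γ-phosphate in your model. It has the tetrahedral shape, as opposed to the planar one of a transition-state analogue, and reproduces the magnesium coordination and Tyr32 hydrogen bond within coordinate error.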